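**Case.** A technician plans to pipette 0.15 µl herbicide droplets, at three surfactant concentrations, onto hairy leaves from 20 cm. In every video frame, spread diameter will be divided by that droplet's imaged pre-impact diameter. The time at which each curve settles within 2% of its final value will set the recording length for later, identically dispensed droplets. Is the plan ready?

**Analysis.** The measurement is scaled by a quantity that may vary with treatment, which can mislead whenever the heights of the resulting curves are compared. Here air bubbles may well enlarge some droplets, particularly in the stronger solutions, and depress their spreading factors. That could upset a ranking of coverage.

The technician, however, takes only a time from each curve. Every point on it is divided by the same number, including the final value, so the curve enters its 2% band in the same frame whatever that number is. If bubbles affect the actual settling, that belongs in the estimate, because later droplets will be made in the same way.

The plan can run as written, with the recording length chosen to cover the slowest curves.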